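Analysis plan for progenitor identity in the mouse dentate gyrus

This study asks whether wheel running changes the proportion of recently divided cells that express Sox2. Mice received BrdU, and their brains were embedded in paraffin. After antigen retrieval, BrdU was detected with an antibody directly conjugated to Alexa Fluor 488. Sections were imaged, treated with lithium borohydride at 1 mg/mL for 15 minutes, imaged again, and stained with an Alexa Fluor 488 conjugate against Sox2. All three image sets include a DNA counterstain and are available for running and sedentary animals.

We will analyze the two green stains as separate measurements, following standard practice for iterative imaging. Reusing this channel would be unsafe if the DNA label were EdU clicked with AZDye 488 azide, which resists borohydride and makes labeled nuclei look positive for the next marker. Our label was detected with Alexa Fluor 488 on an antibody, which bleaches well, so no change of channel or staining order is required.

Routine quality control will consist of viewing the post-bleach images and excluding fields with incomplete bleaching or damaged tissue. Rounds will be aligned on the counterstain, and nuclei will be outlined in the subgranular zone and granule cell layer. An analyst blinded to housing will fix the BrdU and Sox2 thresholds before scoring begins.

The outcome for each animal will be the number of nuclei carrying both markers divided by the number carrying BrdU. We will report the difference between group means with its 95% confidence interval, and interpret double-positive nuclei as labeled cells that express Sox2.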